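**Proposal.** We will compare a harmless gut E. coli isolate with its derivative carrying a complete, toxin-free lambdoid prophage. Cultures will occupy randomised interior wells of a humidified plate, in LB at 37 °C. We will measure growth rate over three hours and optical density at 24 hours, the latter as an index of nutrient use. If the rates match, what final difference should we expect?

**Review.** Edge evaporation, the customary objection, is covered by your humidified interior wells.

The schedule, however, leaves a physiological transition unobserved. A resident element that is harmless in growing cells may turn lethal as they stop, erasing growth already achieved. Should your prophage do so, the derivative will finish low and be misclassified as a poor user of nutrients.

Matching rates therefore cannot give you the endpoint. K-12 lysogens of the O104:H4 outbreak Stx2a phage can match their parent early in LB, yet retain only about 10-30% of its final density, apparently through unprovoked induction. Lysogens of 933W, by contrast, can release no detectable phage uninduced. Your strain's behaviour is unknown.

Please keep the reader running throughout. Add qPCR of phage and chromosomal genes in the exponential starter and final whole culture, for every medium tested. If density drops as relative phage copies surge, report probable lysis and withdraw that endpoint as a nutritional index.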